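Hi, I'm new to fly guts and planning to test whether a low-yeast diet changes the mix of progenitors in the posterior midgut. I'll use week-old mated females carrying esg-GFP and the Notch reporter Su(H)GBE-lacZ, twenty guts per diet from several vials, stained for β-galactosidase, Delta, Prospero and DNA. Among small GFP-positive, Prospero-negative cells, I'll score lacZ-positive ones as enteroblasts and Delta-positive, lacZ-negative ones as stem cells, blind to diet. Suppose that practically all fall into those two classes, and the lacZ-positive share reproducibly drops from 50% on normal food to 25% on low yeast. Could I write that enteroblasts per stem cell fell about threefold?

The recorded quantity is the lacZ-positive share of small GFP-positive, Prospero-negative cells. The desired quantity is enteroblasts per stem cell. With only two classes, a share of 50% corresponds to one enteroblast per stem cell, and 25% to one per three. The share halves while the ratio falls threefold, so the arithmetic holds.

The next link runs from marker to identity. Low yeast could reduce reporter expression, leaving real enteroblasts below the detection threshold. However, enteroblasts generally lack Delta, so these would accumulate as cells negative for both markers. Practically all cells fall into the two classes, which leaves little room for that explanation. Persistent β-galactosidase in maturing enterocytes could inflate the count on normal food, but the restriction to small GFP-positive cells largely excludes them. Likewise, Prospero removes recognisable endocrine-lineage cells, and the earliest endocrine precursors are unlikely to be numerous enough to produce so large a shift.

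Sampling could also separate the count from the biology, since guts and vials vary, as do regions, ages and mating states. Here region, age and mating are matched, twenty guts come from several vials, scoring is blind, and the drop is reproducible. None of these offers a convincing competing account.

Finally, a ratio can fall through fewer enteroblasts, more stem cells, or unequal losses of both. That would matter for a claim about absolute numbers or differentiation rates, but the proposed sentence claims only the ratio, which also needs no correction for gut shrinkage.

Yes. Given those results, it can be written with good confidence that enteroblasts per stem cell in the posterior midgut fell about threefold on low yeast, from roughly 1:1 to 1:3.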